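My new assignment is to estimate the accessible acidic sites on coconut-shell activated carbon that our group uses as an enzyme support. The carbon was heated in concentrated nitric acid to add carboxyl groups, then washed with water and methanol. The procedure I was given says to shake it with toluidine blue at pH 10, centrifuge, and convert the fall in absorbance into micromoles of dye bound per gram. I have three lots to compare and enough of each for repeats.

A quick answer could credit the carbon with sites for dye that never left the liquid. Biochar oxidized this way can shed brown fragments despite washing, and they seem to bind dissolved dye and move its band around 35 nm toward the red. For a band about 90 nm wide at half height, I could lose roughly a third of the reading with no uptake at all. That is only a geometric estimate, and I don't know whether activated carbon behaves alike, but the treatment is similar enough that I must find out. A carbon-only blank would take away the brown background and leave the altered dye band.

First, I'll shake each lot in pH 10 buffer without dye, using the procedure's dose and time, and spin it down. A brown liquid will put me on guard.

Second, and most important, I'll take full spectra of that liquid, the assay supernatant and dye shaken alone. Once the background is subtracted, I need the same peak position and shape as the dye alone, within the spread of my repeats.

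Third, I'll put known amounts of dye into the solid-free liquid and compare corrected spectra with equal concentrations in buffer. This isn't an established control, but a mismatch couldn't be blamed on uptake by the bulk carbon.

If everything agrees, bound dye is (C0 − Cf)V/m, with control and final concentrations in µmol/L, volume in liters and mass in grams. I'll present that as an index of accessible sites, since carbon also adsorbs dye elsewhere on its surface.

If a lot shifts the band, I'll document the leaching and shift, say that this assay cannot give its uptake, and omit it from the comparison. I won't substitute the new maximum, where I don't know how strongly bound dye absorbs. An uptake figure would have to come from independently validated chromatography or extraction from the solid.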